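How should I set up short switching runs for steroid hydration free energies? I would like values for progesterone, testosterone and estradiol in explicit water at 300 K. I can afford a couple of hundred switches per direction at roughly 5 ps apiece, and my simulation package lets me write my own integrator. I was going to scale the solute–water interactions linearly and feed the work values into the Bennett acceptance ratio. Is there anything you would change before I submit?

I would change the coupling. A steroid needs a large cavity, and opening one in 5 ps along a linear path dissipates a lot of work. Enveloping distribution sampling (EDS) with a negative smoothness parameter starts that opening sooner and spreads it out. In hydration switches it dissipates less in nearly every case. Sticking with linear scaling can leave you with around 2 kJ/mol more error, and up to 10 or so when the soft core is less well tuned.

Here is the whole procedure.

1. Define state A with solute–water interactions off and state B with them on. EDS still needs soft-core Lennard-Jones and Coulomb terms. One usable option is AMBER18's, with its α = 0.5 and β = 12 Å².

2. Simulate A and B at equilibrium. Store decorrelated frames and evaluate ΔU = U_B−U_A, giving means μ_A and μ_B and standard deviations σ_A and σ_B.

3. Make the smoothness inversely proportional to the span of ΔU: s = αkT/(|μ_A−μ_B| + 2σ_A + 2σ_B). This α is unrelated to the soft-core one. Begin with −10, which does the job in model systems, although another value might do better. The minus sign is essential, since it pulls ΔU toward the offset.

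4. Move that offset between the means with E(λ) = (1−λ)μ_A + λμ_B.

5. Have your integrator use U = −(kT/s) ln[(1−λ)exp(−sU_A/kT) + λexp(−s(U_B−E)/kT)]. Whenever you advance λ, update E too, and add the change in U at fixed coordinates to the work. Run from both ends.

6. Apply Bennett's estimator as you intended, and then compute ΔG_hyd = ΔG_estimated + E(1), because your simulated final state was U_B−E(1).

Don't trade duration for more repeats. Both couplings are untrustworthy at 3 ps and below, and at 1 ps you should expect errors beyond 20 kJ/mol. If you could pay for 10 ps, either would match an equilibrium calculation. On your budget, submit the three steroids with EDS at 5 ps.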